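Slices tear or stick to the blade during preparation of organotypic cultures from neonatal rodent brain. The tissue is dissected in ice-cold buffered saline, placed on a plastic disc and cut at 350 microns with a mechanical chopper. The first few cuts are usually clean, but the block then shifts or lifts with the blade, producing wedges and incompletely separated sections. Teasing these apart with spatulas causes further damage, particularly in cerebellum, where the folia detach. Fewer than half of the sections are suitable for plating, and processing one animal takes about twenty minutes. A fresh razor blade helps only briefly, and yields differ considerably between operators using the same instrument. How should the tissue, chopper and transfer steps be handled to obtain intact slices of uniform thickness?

The likeliest problem is too much liquid around the tissue, which lets the block slide and cling to the blade. Next come a blade that doesn't land flat and leftover meninges, which drag sections together. Watch a few cuts: sliding or lifting suggests fluid, consistent uncut bridges suggest alignment, and trailing strands suggest meninges.

1. Set up the chopper with a degreased, ethanol-sterilized blade and a fresh, firmly clamped disc. Lower the arm and tighten the blade while its whole edge rests flat. A test stroke should leave a faint, even score.

2. Dissect in cold saline with glucose, and peel away loose meninges without digging between folia. Isolate the region you need, since small blocks chop better.

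3. Lay the tissue on its flattest face, with hippocampus perpendicular to the blade and cerebellum oriented for sagittal cuts, which keep folia attached to their white matter. Remove surrounding liquid with a fine pipette and sterile filter paper, without touching the tissue.

4. Chop immediately at 350 microns, at about one stroke per second, using the lowest force that cuts through. Barely moisten the blade, and wipe it between blocks. If the tissue lifts, stop and wick again.

5. Flush the whole block into cold dissection medium. Separate the slices by swirling or gently pipetting through a wide, smooth opening. Use fine needles only on stubborn connections, touching the edges.

6. Select intact, evenly translucent slices, move them in a drop with a wide-bore pipette, and remove excess fluid from the insert. Prewetting the pipette with serum-containing medium reduces sticking.

Aim for under ten minutes per animal. Record the force and speed, and have everyone watch the best operator's wicking, since that probably explains much of the variation.

If blocks still move, try sterile, barely damp filter paper underneath. For persistently fragile cerebellum, embed in about 2% low-melting agarose and use a vibratome, which is slower but supports the folia.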